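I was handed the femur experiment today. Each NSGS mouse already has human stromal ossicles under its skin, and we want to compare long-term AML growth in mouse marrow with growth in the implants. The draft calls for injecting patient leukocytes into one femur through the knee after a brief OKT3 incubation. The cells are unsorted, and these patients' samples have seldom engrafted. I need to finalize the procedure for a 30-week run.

I should change the injection to intravenous. Bone poses the same risk as an ossicle: locally delivered T cells can escape brief OKT3 treatment and cause graft-versus-host disease before weak AML establishes. Intravenous cells reach ossicles well without irradiation, so I lose little.

I will use 1 µg OKT3 per million cells for 15–30 minutes, skip washing and inject 0.4–1.0 million per mouse. If the femur proves essential, I will physically deplete T cells.

With scant evidence and conflicting results across labs, I must check this myself through monthly human CD3 staining.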